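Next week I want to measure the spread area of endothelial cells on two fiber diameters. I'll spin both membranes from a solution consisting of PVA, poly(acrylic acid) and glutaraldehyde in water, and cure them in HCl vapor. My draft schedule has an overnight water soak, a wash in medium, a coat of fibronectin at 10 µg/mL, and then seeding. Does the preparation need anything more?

The adhesion signal here is fibronectin, and it goes on after the soak. Water causes trouble when a short adhesion peptide has been blended into these fibers, because the peptide leaches while the mat still looks sound. For that design I would soak first in 1 M NaOH for 12 hours and then wash with medium. My spinning solution has no peptide to lose, and the coating supports spreading by itself. I'll keep the water soak, wash until the medium's pH holds, coat and seed as scheduled.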